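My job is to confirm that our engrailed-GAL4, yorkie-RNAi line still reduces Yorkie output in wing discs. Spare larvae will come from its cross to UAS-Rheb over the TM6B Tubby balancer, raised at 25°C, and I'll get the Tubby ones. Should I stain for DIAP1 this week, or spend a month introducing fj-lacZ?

Rheb alongside an indirect readout makes me pause, because a treatment can disturb the reporting step itself. DTT probably does so in yeast, hindering the tag cleavage used to measure the recycling that it triggers. In discs, high TOR lowers DIAP1 and bantam without detectable Yorkie inhibition, so it could make a failed knockdown look successful. Low TOR misleads too, leaving pouch Yorkie more nuclear while its output falls.

But either error requires a TOR manipulation. Tubby larvae inherited the balancer instead of UAS-Rheb, so mine have none. I'll stain for DIAP1 this week, compare posterior with anterior cells in each disc, and take a posterior decrease as the usual evidence that the line works.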